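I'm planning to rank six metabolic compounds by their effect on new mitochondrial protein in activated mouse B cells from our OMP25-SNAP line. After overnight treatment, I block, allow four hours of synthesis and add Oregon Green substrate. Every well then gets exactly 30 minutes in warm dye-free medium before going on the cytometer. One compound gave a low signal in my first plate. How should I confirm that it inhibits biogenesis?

First find out whether those wells are already dim when labeling ends. A compound that speeds mitophagy could erase signal during your warm incubation and pass for a synthesis inhibitor. Giving every well the same 30 minutes cannot correct for different rates of loss. Activated CD8+ T cells can begin losing this label within 30–60 minutes, though you will need to test whether B cells do.

1. Repeat the labeling with tag-negative and freshly blocked controls alongside.
2. Wash three times in cold buffer, spinning for five minutes at 4°C, and read straight from ice. If the controls are nearly as bright as the samples, add washes or use less dye.
3. Put duplicate aliquots at 37°C directly after labeling, with 20 nM bafilomycin A or vehicle. Sample at 30, 60 and 120 minutes.
4. Subtract the matching tag-negative medians, then divide each later value by the initial one.

Rank compounds on the initial signal, remembering that it still includes earlier turnover. If your hit starts bright and then fades, and bafilomycin lessens the fading, the evidence points to clearance.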